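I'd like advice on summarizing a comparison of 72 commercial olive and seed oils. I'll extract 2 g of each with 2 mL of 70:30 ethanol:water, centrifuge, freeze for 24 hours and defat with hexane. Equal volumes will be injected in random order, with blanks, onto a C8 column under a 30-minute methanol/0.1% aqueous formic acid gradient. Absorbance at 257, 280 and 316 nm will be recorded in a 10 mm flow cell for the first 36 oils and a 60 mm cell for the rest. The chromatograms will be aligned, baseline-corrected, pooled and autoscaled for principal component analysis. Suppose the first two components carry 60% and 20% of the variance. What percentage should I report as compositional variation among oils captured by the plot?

The 80% describes the variance in your data matrix, so it counts as compositional only if the measurement contributes little. Drift over 72 injections is one possible contributor, but alignment and baseline correction remove much of it, and random order keeps the remainder from tracking oil type. It should be modest beside the large differences between olive and seed oils.

The change of flow cell is far larger. Absorbance is proportional to path length, so the same extract gives peaks about six times taller in the 60 mm cell. Alignment and baseline correction leave that factor intact. Autoscaling the pooled data does too, because it applies the same mean and standard deviation to both halves at each time point.

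As a rough illustration, take a peak that varies among oils by 50% of its mean. Its two batch averages will be in the ratio 1 to 6, and that gap alone will supply nearly 60% of its pooled variance. Since all peaks rise together, the first component will probably largely separate the first 36 oils from the rest, with the second group more widely spread. You cannot simply discard that component and claim the other 20%, because path length multiplies the real differences and can affect both axes.

Use one cell throughout if you can. Otherwise, divide each chromatogram by its path length before pooling and autoscaling, and check that large peaks in the 60 mm cell stay within the detector's linear range, since division cannot repair saturation. Running a pooled extract in both cells will check the correction and reveal differences in peak shape. Then repeat the analysis and colour the scores by cell.

You should report no percentage as compositional from this plot. Its 80% includes a large path length effect, and the figure you want must come from the corrected analysis.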